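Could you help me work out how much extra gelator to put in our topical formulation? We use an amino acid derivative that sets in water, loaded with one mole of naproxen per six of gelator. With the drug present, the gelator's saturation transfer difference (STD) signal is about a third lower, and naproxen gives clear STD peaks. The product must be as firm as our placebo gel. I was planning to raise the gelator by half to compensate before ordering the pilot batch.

That correction could make an already firmer gel too stiff. It assumes naproxen has taken the gelator's places, but fibres have no fixed site count. A drug can join them while still exchanging, draw more gelator into the solid and lower its STD. Softer and unchanged gels can show the same drop, so it cannot set your recipe.

First, make placebo and loaded gels with equal gelator concentrations. After the signals stop changing, measure both components by fully relaxed proton NMR with a coaxial standard. Calculate each solid fraction as 1 − dissolved/total.

Second, collect carbon-13 cross-polarisation magic angle spinning spectra on undried samples. Broad naproxen peaks suggest it is within the fibres. Sharp peaks matching pure drug, plus additional powder diffraction reflections, mean it has crystallised separately.

Third, record STD build-ups over 0.25–6 seconds, using a 40 ppm reference and a frequency that hits only the network. Check this on a drug-only solution. Calculate STD = (I₀ − Isat)/I₀, fit STDmax[1 − exp(−kt)] and compare STDmax × k.

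Now choose the direction of adjustment:

- If drug STD accompanies broad solid-state peaks and more solid gelator, you may need the same amount or less. Incorporation alone does not guarantee stiffening.
- If drug STD is weak, rigid drug is undetectable and dissolved gelator is unchanged, suspect surface contact and start from the present recipe.
- If dissolved gelator rises, expect softening. Check for delayed gelation, then try small additions.

Verify incorporation by variable-temperature proton T₁. Exchanging drug within fibres should follow the gelator until melting.

Finally, measure storage modulus in replicate at several gelator concentrations, holding the drug dose fixed, and interpolate to the placebo's value. Gaps near 10% may be noise. The evidence behind these NMR patterns comes from a single gelator, so let rheology determine the quantity you order.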